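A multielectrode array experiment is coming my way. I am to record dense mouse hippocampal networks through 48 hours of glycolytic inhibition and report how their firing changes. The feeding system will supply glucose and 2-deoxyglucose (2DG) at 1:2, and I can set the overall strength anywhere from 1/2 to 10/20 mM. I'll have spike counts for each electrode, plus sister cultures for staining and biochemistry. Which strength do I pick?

A dead neuron and a quiet neuron both give an electrode nothing to count. I therefore need separate evidence of survival, and the sugar ratio can't supply it. In low-density hippocampal cultures, death increases as a 1:2 mixture is diluted, while 10 mM glucose with 20 mM 2DG leaves survival unchanged. The setting that looks mildest is the deadliest there. That trend rests on limited evidence, and I must check survival at my higher density.

I'll start at 10/20 mM. Sister cultures will get that mixture, normal medium, or 10 mM glucose with 20 mM mannitol. A glucose-only test wouldn't tell me what the combination does. Across independent platings, I'll calculate the share of Hoechst-positive nuclei that take up propidium iodide, out to 96 hours. I'll also check indirectly for inhibition, looking for NADH/NAD+ below the mannitol value at two hours.

I expect firing to drop at 10/20 mM, so fewer spikes won't prompt me to dilute the feed. If survival matches both controls and inhibition is confirmed, I'll record at that strength.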